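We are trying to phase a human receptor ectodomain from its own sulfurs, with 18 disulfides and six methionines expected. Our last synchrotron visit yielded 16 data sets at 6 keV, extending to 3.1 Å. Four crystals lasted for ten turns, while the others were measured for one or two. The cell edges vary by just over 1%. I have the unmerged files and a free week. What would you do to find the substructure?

Merge all 16 sets in phenix.scale_and_merge, indexed alike and with Friedel pairs kept apart, before judging any crystal. This choice can decide whether the structure solves. The program corrects scales locally and weights data sets for their anomalous differences, whereas a standard AIMLESS run may leave errors that swamp your roughly 1% signal.

Set minimum_datafile_fraction=0.05, because the default of 0.30 would exclude your short sweeps. Your cell spread alone is no reason to remove crystals, and neither is a flat anomalous correlation in a single set.

Next, inspect the combined data. Aim for a half-set anomalous correlation of roughly 0.6 or more, multiplicity of a few hundred with mates separate, and overall I/σ well over 100. Multiplicity and I/σ around 60 look generous but can still be inadequate. These are tentative guides, so check them against your own searches and alternative merges.

Feed the result to SHELXC, truncate where d″/σ reaches about 1.3–1.4, and run up to 10,000 SHELXD trials. Take any detached group with high CCall and CCweak into density modification.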